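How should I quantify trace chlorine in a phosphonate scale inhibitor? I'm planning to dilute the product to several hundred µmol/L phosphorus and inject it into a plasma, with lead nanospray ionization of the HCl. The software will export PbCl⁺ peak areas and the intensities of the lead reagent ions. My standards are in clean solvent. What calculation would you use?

Run product and solvent, each with and without 20 µmol/L added chlorine. Calculate spiked minus unspiked area for both, then divide the product's increase by the solvent's. That measures suppression directly, though it isn't proven to give better concentrations.

Avoid scaling by the reagent ion dip. With glyphosate near 500 µmol/L phosphorus, the apex dip exceeds the chlorine area loss, and scaling reads roughly 30% high. Your phosphonate may or may not behave likewise. If your ratio falls outside your tolerance around one, use standard addition and subtract the reagent blank.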